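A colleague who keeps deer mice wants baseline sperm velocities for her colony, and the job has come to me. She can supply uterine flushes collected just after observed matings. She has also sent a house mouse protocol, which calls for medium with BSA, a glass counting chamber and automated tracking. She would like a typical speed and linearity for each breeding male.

That protocol was probably written for epididymal sperm. In laboratory mice, BSA keeps those cells off glass, yet most fresh ejaculated sperm become tethered by the head. They beat in place and drag down straight-line velocity and linearity. I don't know whether deer mice behave likewise, so I must look before setting a baseline.

I'll divide the first fresh flush between ordinary and coated glass. Epididymal cells could give false reassurance. For the coating, both slide and coverslip get dipped, warm and clean, into molten 0.5–1% agarose in water, then drained and dried. They face inward across 100 µm spacers, and I rehydrate with medium at 37°C and drain before use.

On each video I'll count beating cells whose heads are fixed for some or all of the time. A surface qualifies at around 10% or fewer with normal tail activity. If plain glass qualifies, it will do. If neither does, I'll inspect the film and try poly-HEMA. She will get velocities from free tracks, filmed promptly on a consistent schedule, alongside attached fractions.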